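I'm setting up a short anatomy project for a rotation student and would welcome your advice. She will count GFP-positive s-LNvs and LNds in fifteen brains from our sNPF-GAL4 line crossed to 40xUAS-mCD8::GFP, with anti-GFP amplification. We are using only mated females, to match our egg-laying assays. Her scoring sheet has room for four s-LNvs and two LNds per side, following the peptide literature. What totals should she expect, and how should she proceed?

What catches my eye is that all your flies are female and your expected counts describe the peptide. With this driver, she should expect about zero labeled cells in either group. Even males are likely to average below 0.5 of each per hemisphere. The driver appears to capture only part of the gene's pattern, and your strong reporter and amplification will not reliably fill the gap.

Have her dissect near ZT20 and add Timeless and PDF antibodies. She should mark clock cells with the GFP channel hidden, then reveal it and score each one. Mushroom body fluorescence serves as her positive control. Add a separately scored batch of males, since the evidence covers one line thinly and a sex difference is unproven.

Redesign the sheet to record animals, hemispheres, identified cells and positives. If all fifteen females are countable and negative, the 95% upper limit on the fraction of brains with labeling is 1 − 0.05^(1/15), about 18%. That is a useful result, though it would not show that sNPF is absent. If she needs labeled cells, pilot another driver.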